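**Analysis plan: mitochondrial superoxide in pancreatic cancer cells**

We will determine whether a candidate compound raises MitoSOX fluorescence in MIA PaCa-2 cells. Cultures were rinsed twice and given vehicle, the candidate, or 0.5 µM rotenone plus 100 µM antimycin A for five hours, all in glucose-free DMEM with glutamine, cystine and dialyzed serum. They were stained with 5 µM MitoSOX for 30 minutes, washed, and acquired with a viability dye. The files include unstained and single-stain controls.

A quick comparison of all recorded events could mistake altered staining in dying cells for superoxide production. The analysis will therefore use live cells, with the conventional comparison against vehicle.

We considered whether the positive control needs special interpretation. In glycolytic cancer cells supplied with glucose, several hours of rotenone and antimycin can leave MitoSOX near baseline even though the assay works. Glucose probably protects the cells by providing ATP and NADPH. Every arm here was treated without glucose, so that concern does not apply, and no additional medium condition is required.

1. We will set compensation from the single-stain controls and inspect background in the unstained sample.
2. We will exclude debris, doublets and dead cells, using the same gates across each run.
3. We will report viability separately. Cells rich in SLC7A11 can die within this period of glucose withdrawal, and death will not count as evidence of superoxide. Runs with too few survivors will be repeated with a shorter exposure.
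4. For each sample, we will divide the live-cell median MitoSOX fluorescence by the vehicle median from the same run.
5. We will accept a run if the inhibitor control clearly exceeds the variation among vehicle wells. Experience with this control is mixed across laboratories, so its response will be verified in each run, with no fold change assumed beforehand.
6. If the control is flat, we will treat the run as uninformative and check the dye, inhibitor stocks and detector settings.
7. We will summarize the candidate's log ratios across accepted independent runs as a mean with a 95% confidence interval.

Conclusions will apply to the medium tested. Before attributing any increase specifically to mitochondrial superoxide, we will test whether SOD2 overexpression suppresses it.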